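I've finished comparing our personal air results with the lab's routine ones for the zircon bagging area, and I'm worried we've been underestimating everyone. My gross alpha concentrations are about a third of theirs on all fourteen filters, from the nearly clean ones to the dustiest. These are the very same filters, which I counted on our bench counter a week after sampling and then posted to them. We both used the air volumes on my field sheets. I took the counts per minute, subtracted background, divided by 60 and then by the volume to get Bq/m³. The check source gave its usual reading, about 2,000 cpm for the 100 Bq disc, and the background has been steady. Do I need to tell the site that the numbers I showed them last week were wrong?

Yes, tell them. Your figures are low by a factor of three because the calculation leaves out counting efficiency. Dividing by 60 gives counts per second, which only equals becquerels if every decay is detected. Your 100 Bq disc produces 6,000 decays per minute and you count 2,000, so the efficiency is about 33%. That matches the discrepancy on all fourteen filters, and your counter is working normally.

I would put it right in this order:

1. Recalculate each concentration as net cpm divided by (60 × 0.333 × air volume in m³). For example, 2 net cpm from 1 m³ is 0.10 Bq/m³, where you would have reported 0.033.
2. Check the disc certificate to confirm that 100 Bq is the total alpha activity rather than a surface emission rate, and that its size and counting position reasonably match your filters.
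3. Compare the corrected values with the lab's, which should now agree within counting uncertainty. Ask whether they correct for alpha absorption in the dust and filter, because a metal disc tends to overstate the efficiency for real samples.
4. Correct any doses, detection limits and earlier results that used the same formula. Dose estimates based on the lab's routine results are unaffected by this error.
5. Compare the new figures with the site's action levels, and involve the radiation protection adviser if any are crossed or if decisions about respirators or dust control relied on your numbers.

Phone the site today, then send a corrected table marked as replacing the first. You could say, "The concentrations I showed you last week omitted the counter's efficiency and should be three times higher. The samples are valid, and the corrected values are in line with the laboratory's. Please use the lab's results until my revised table arrives."

To prevent a repeat, give efficiency its own spreadsheet cell and run the check source through the same activity calculation each session. It should come back as 100 Bq.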